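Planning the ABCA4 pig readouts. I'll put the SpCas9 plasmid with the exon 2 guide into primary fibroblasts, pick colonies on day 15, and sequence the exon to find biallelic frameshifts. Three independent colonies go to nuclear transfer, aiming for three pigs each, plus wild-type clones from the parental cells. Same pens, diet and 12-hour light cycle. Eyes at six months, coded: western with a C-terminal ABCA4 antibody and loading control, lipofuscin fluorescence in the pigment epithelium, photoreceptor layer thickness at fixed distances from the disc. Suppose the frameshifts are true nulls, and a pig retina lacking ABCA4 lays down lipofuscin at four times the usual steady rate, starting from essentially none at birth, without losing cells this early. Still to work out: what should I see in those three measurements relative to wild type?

I'll start with the protein. An early frameshift can sometimes be bypassed by a downstream start or exon skipping, but true nulls exclude that, and a C-terminal antibody would reveal such products anyway. Loss of photoreceptors can't explain a missing band either, since the cells are still there.

For lipofuscin, I need to ask whether four times the rate means four times the amount. With both groups starting near zero and accumulating steadily for the same six months, it does. Fluorescence is slightly less direct, because melanin absorbs light and other tissue components add background. Similar melanin levels would attenuate both groups proportionally, and clones from one parental line should be well matched. Background could compress the ratio in young eyes: if it equalled the wild-type lipofuscin signal, I would measure 2.5-fold before subtraction. That calls for background correction and matched, unsaturated imaging, but it is unlikely to hide the increase.

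I also wonder whether cloning itself could alter retinal thickness. It would need to affect the knockouts consistently across three independent colonies while sparing the wild-type clones, which seems unlikely.

So I expect the ABCA4 band, at roughly 250 kDa, to be present in wild type and absent in all three knockout lines, with comparable loading controls. Background-corrected lipofuscin fluorescence should be about four times wild type, and photoreceptor layer thickness should match wild type at each distance from the disc. Normal thickness at six months would fit storage preceding any degeneration.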